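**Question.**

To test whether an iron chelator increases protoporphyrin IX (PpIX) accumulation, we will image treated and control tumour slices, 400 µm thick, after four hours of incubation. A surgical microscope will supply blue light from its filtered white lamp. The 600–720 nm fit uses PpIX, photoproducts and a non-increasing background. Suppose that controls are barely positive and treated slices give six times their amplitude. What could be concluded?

**Model answer.** The ratio comes from a model with one part closed to correction. Any mistake there is passed to the estimates that remain open. Cell lineage analysis offers a warning: re-dating a frozen clustering tree can greatly overstate growth, possibly because wrongly placed cells can be accommodated only by shifting division times.

In these slices, the background cannot turn upward, although reflected light leaking through the lamp's filter can outweigh autofluorescence and make it do so. Weak PpIX is then probably underestimated, because its main peak lies where the constrained background overshoots. A similar loss from both groups would matter proportionally more in the controls. The chelator may well work, but sixfold could be an exaggeration.

Before quoting a ratio, refit every pixel using a straight background with a slope of either sign, keeping the fluorophore amplitudes nonnegative. Judge detection by whether each amplitude exceeds its own 99.99% confidence half-width, but retain undetected pixels in the slice averages. If the controls cannot be distinguished from zero, report the difference between groups with its interval, and omit the fold change.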